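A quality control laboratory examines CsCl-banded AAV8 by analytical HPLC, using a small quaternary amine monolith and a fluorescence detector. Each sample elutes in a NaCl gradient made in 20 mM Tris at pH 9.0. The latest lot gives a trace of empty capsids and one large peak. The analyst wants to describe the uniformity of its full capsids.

**Does one peak establish uniformity?**

No. Without magnesium, full capsids with an externalized VP1 N-terminus largely coelute with normal ones. They also band together in CsCl.

**What should the analyst change?**

Add 10 mM MgCl₂ to both mobile phases, rerun, and integrate any late peak separately. Magnesium controls selectivity, and 2 mM is unverified for AAV8.

**What would that peak mean?**

Its full capsids differ mainly in VP1 exposure, with only slightly more deamidation. They appear less potent, but evidence is thin, so collect both peaks and compare transduction at matched genome doses.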